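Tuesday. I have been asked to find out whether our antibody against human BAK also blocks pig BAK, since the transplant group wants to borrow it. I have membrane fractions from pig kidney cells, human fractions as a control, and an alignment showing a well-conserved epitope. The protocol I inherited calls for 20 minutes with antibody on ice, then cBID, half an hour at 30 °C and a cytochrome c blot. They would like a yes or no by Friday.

Could I believe a "no" from this protocol? I don't think so. If pig BAK binds slowly, it could be mostly free when cBID goes in, and activation could wreck the epitope while the tubes warm. The human lanes would still look perfect. The alignment doesn't settle it either, because access might depend on a nearby loop moving, although that explanation is unproven.

So the antibody needs its warm time before cBID. I'll split each species' fractions into 50 µL portions with 5 µg of antibody, and give them 30 minutes either at 30 °C or on ice. I'll save a little of each for a native gel shift, then activate the rest. I also need warmed tubes that never see cBID, with and without antibody, in case warmth alone causes release.

If the pig shift and protection both improve, I'll report "inhibits pig BAK after pre-incubation at 30 °C." If the block is partial, I'll incubate longer until the shift stops growing, then add more antibody. If the fractions can't tolerate warming, a cold negative stays inconclusive.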